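Dear colleague,

Add the detergent Tween-20 to the tiny membrane vesicles in plasma, and an antibody assay that counts them can read higher, although you meant to destroy them. The assay accepts anything bearing two particular surface proteins, and each vesicle probably breaks into several pieces that still qualify.

Likewise, the bond joining the small protein ubiquitin to a cysteine has a reputation for fragility. Yet with plenty of material and no reducing agent, its trace can be identified by mass spectrometry after boiling and digestion. The chemistries are unrelated, but both measurements need much less than an intact specimen. Now consider your plan.

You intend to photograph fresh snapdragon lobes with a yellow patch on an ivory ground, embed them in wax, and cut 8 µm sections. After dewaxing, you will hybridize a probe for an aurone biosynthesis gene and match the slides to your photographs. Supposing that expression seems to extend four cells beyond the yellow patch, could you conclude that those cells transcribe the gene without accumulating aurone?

You are taking your reference from before processing, as though nothing readable could remain afterwards. That assumption tends to waste strong signals. Fixation and dehydration are your detergent and boiling, and pigment is what may outlast them. Without it, you must fit a curved surface to a shrunken slice, and your four cells could be merely a fitting error.

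Snapdragon's magenta and yellow can in fact remain visible in wax, though nobody knows why. They disappear during dewaxing and hybridization, so unlike the signals above, they need recording before the final measurement.

Leave out eosin, and photograph every section while it is still in wax. Check the pictures before dewaxing, then retake the same fields after development and align them by anatomy. Estimate the error from landmarks that you didn't use for alignment. Trust a four-cell offset only if it exceeds that error in several flowers, and the retained colour boundary agrees with fresh tissue.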